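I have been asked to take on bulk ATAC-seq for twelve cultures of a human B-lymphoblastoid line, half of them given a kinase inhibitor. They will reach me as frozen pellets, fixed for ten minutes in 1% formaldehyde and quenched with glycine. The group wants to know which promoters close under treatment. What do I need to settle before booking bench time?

I need to set the tagmentation block to 55 °C. My habitual 37 °C is right for native nuclei, whose transcription start site (TSS) enrichment drops with heat. Lightly fixed B cells like these gain about 1.5-fold at 55 °C. Crosslinks may shield the chromatin from heat, or heat may just redirect insertions toward promoters, but my choice is the same either way.

After lysis and washing, I'll put about 20,000 nuclei into each 20 µl reaction with 1 µl Tn5 and give them 30 minutes. Then I have to reverse the crosslinks, using 60 µl Buffer EB with 0.067% SDS and 1.33 mg/ml proteinase K, for 15 hours at 65 °C and 1,000 rpm. Cleanup, monitored PCR and bead selection come the next day.

I should expect more mitochondrial reads and only a partial return toward unfixed quality. Fraction of reads in peaks will hardly register the benefit, so I'll read it alongside TSS enrichment and mitochondrial fraction.

I'm booking the block at 55 °C for all twelve, with the shaker overnight.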